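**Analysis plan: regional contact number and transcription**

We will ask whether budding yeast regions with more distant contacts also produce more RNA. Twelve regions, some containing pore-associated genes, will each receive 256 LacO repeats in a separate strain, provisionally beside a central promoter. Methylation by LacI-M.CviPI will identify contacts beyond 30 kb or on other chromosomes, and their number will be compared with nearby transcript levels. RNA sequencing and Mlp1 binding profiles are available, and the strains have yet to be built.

A direct correlation could mistake an effect of array placement for a relationship with transcription. In this yeast, distant counts are several-fold to over tenfold lower within about 3 kb of a pore attachment than at about 6–9 kb. Local counts remain fairly stable, so dividing by them would leave the bias in place.

Before construction, we will measure from each proposed insertion to the nearest Mlp1 peak on either side. In pore-associated regions, arrays will go about 6–9 kb from the nearest peak. Sites already farther away will be kept, as these also detect many contacts. All strains will receive 2 nM β-estradiol for two hours.

Locus and cell state can also lower counts, so we will consider peak distance in each comparison without assuming that it explains every low value.

Contacts from a relocated array include many common pore neighbours and will not be scored as partners of the original promoter. The primary analysis will pair each count with transcription around the actual insertion coordinate.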